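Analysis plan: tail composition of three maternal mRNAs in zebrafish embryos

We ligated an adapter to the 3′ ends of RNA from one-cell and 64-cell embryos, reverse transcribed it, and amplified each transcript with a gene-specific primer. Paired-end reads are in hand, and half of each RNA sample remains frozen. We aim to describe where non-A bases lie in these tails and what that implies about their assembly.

We will merge read pairs, check each UTR boundary against the genome, and extract the bases between UTR and adapter. Uridine frequency at each position will be the uridine count divided by the number of tails reaching that position.

Interpretation will wait for independently prepared libraries. Ligation amplicons can show uridine rivaling adenosine at the first position when other methods find little. The cause is unknown, and reanalysis cannot exclude a bias shared by every read.

We will therefore make ribodepleted RNA-seq libraries from the frozen RNA and collect reads spanning the junction. A few dozen per transcript and stage can distinguish about half from a few percent. We will compare the presence, frequency and position of non-A bases separately, reporting counts for each method. Sanger clones will not count as confirmation, since they share the ligation and PCR.

If junction uridine replicates, we will look for uridine followed by adenosine within individual reads before proposing an order of addition. Otherwise, we will report a possibly technical amplicon observation and infer no mechanism. Evidence on this discrepancy is too thin to supply a correction factor.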